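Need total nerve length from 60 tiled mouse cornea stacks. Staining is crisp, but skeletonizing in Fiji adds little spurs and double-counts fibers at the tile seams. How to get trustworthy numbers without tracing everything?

Stitch first, then segment and skeletonize once per cornea, which removes the double counting. Use Fiji's Grid/Collection Stitching with computed overlap and linear blending. If fibers still look doubled at the seams, registration is off, so try BigStitcher. If the mosaics are too large, crop the registered tiles to non-overlapping regions and sum their lengths.

The spurs usually come from rough mask edges. Apply a Gaussian blur of about one pixel, or Tubeness with sigma near the fiber radius, then threshold consistently and remove small specks. After skeletonizing, prune terminal branches by length, starting around 5 to 10 µm. Use a length-based pruning script, because Analyze Skeleton's "Prune ends" also removes real terminal fibers. Sum the calibrated branch lengths, since counting pixels underestimates diagonals.

For the subbasal plexus, project only that layer and report mm of nerve per mm² analyzed. If you need stromal nerves too, work in 3D with near-isotropic voxels, as projection merges fibers at different depths.

To validate, trace about ten small regions in SNT, blind to group, covering center, periphery and seams. Tune on half, test on the rest, then batch everything with fixed settings. Agreement within roughly 10%, with similar bias across groups, is a reasonable target. If faint fibers keep breaking up, replace thresholding with a Labkit or ilastik classifier.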